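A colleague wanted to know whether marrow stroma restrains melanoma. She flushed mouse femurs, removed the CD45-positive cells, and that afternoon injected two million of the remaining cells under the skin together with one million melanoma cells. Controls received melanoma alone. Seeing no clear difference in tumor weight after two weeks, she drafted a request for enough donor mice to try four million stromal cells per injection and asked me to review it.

The repeat should use 100,000 stromal cells. Suppression by fresh marrow stroma can fade as the dose rises: it can be clear at one stromal cell per ten tumor cells, slight at equal numbers, and absent at her ratio of two to one. The reason is unproven, but doubling again would take her further from the promising range.

She should keep the isolation unchanged, hold melanoma at one million cells, and compare 0, 0.1, 1, and 2 stromal cells per tumor cell. Each group needs about twelve mice, with tumors weighed at two weeks and 0.1 against tumor alone named as the primary comparison. A group given 100,000 CD45-positive cells instead of stroma will show whether any effect is specific. The best ratio then needs an independent repeat.

This dose pattern rests on narrow evidence, and other laboratories report mixed results, so her own series must establish whether it applies. For now, she can report only that she detected no suppression at two stromal cells per tumor cell.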